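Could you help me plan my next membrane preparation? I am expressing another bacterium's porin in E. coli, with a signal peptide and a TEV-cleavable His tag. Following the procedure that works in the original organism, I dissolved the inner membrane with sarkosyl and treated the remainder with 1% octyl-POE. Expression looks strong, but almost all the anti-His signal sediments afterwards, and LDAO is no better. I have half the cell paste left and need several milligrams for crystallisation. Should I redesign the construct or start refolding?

The standard response is to keep screening detergents on the pellet and declare the protein misfolded when they fail. The flaw is that every sample has already met sarkosyl, which can leave a porin insoluble in a detergent that would otherwise extract it. Success in the original organism does not rule this out in E. coli.

Your most useful move is to prepare total membranes from the remaining paste and try extracting them directly.

1. Treat small portions with 1% SB3-14 or 5% Elugent, with and without sarkosyl beforehand. Blot equivalent amounts of each supernatant and pellet, including the sarkosyl wash.
2. Check TEV cleavage in both detergents. SB3-14 can extract well yet stop the protease.
3. If direct Elugent extraction looks good, homogenise the untreated membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent with EDTA-free protease inhibitors. Rotate overnight at 4 °C.
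4. Centrifuge for one hour at 100,000 × g. Dilute the supernatant fourfold and recirculate it over nickel resin overnight at 4 °C.
5. Wash with buffer containing 0.25% Elugent and 30 mM imidazole, then elute at 250 mM imidazole.
6. Add His-tagged TEV and dialyse to 10 mM imidazole overnight at room temperature. Collect the flow-through from a second nickel pass.
7. Because Elugent is a mixture, exchange into 0.45% (w/v) C8E4 by gel filtration.

The columns will clear the inner membrane proteins for you. Decide about folding at the end, from the oligomeric state on gel filtration and the migration of unheated versus boiled samples.

This advice rests on experience with a single porin, and the mechanism is unknown. Many porins tolerate sarkosyl, so retain it if either pretreated portion gives good recovery.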